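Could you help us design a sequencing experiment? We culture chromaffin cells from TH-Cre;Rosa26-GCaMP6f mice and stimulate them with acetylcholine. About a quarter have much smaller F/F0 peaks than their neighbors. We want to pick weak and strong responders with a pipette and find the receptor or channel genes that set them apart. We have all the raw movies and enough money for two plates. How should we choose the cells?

The natural choice is to pick from both ends of the F/F0 ranking, but that could spend both plates comparing reporter levels. TH-Cre can produce patchy GCaMP6f expression, even from Rosa26. Very faint cells can show ratios about sevenfold smaller, plausibly because autofluorescence makes up most of their F0.

1. Before picking anything, graph each peak against its background-subtracted baseline, using movies with identical settings.
2. Examine time to peak, half-width, noise and bleaching. Faint, noisy, fading cells with a normal time course probably have little indicator. Bright cells with small ratios may have raised resting calcium.
3. Immunostain a sister coverslip for GFP and tyrosine hydroxylase after imaging it. The link to expression rests on limited evidence, so confirm it locally.
4. If small peaks track faintness, report the brightness groups separately and drop the responder labels. Sequence a contrast only if it persists among comparably bright cells or includes altered kinetics.
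5. For fresh cultures, consider Sox10-Cre, which labels chromaffin cells more uniformly. Check several animals, and confirm cell identity because it also targets glia.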